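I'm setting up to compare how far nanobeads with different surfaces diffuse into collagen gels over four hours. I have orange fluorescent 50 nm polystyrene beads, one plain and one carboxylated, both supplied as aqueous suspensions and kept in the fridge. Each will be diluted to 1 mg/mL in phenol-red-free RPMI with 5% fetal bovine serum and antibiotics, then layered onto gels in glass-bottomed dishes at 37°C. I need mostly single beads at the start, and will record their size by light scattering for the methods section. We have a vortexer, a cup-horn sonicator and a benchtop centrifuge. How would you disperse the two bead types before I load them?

Start with what keeps these beads apart. In water, the carboxylated beads repel each other through their surface charge, while the plain ones rely on a smaller residual charge and perhaps some surfactant. RPMI contains enough salt to screen that repulsion, so the vulnerable moment is dilution, particularly for the plain beads.

Your medium also contains serum, whose proteins rapidly coat polystyrene and can keep it dispersed. Is there enough? A milligram of 50 nm beads has about 0.11 square metres of surface, which needs roughly 0.3 mg of protein for a single layer. Five percent serum supplies around 2 mg per millilitre. That is a reasonable excess, so bridging between partly coated beads should be limited if mixing is quick. A separate coating step seems unnecessary, and added detergent could alter the surfaces you want to compare.

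Next consider storage. Refrigeration is appropriate provided the stocks have not frozen, and should leave only loose clusters. Vortexing alone may not separate clusters this small, but the cup horn should. Heating and protein damage are easily avoided by sonicating briefly, with cooling, before the beads meet serum. The centrifuge offers little, since it would remove large clumps while leaving doublets, and could change the two concentrations unequally.

The size measurement could mislead in two ways. Serum scatters light, although beads at this concentration should dominate the signal. The protein coat also enlarges single beads, so a narrow peak around 60 to 80 nm would be unsurprising, whereas a broad population at hundreds of nanometres would suggest aggregation.

I would treat both types identically. Vortex each stock for thirty seconds, sonicate it in a closed tube in the cooled cup horn for about two minutes in pulses, then pipette it into warm, complete medium while gently vortexing, and load promptly. As your one check, take the planned size reading on each final suspension at loading and compare it with the same beads in water. I am confident this will give mostly single carboxylated beads, and fairly confident for the plain ones.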